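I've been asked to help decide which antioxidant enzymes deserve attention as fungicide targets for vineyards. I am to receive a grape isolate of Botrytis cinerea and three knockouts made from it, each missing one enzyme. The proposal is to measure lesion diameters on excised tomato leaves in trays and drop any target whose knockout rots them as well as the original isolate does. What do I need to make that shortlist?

Dropping a good target is the costly mistake, and these trays invite it. In strain B05.10, mutants with impaired reactive oxygen detoxification, especially those missing SOD1, can look nearly normal on excised tomato despite clear defects on attached bean, Nicotiana benthamiana and Arabidopsis. My grape isolate may behave differently, so I'll start from that design and check it.

I need all four hosts inoculated together with the isolate and its knockouts, using 100,000 ungerminated conidia per mL. I'll book three runs, five plants per host and at least three sites per plant and strain. At 60 hours I'll measure lesions and fit strain, host and their interaction, since an overall average could bury a defect confined to one host.

For the check, I'll put the isolate, each knockout and a sod1 control with its own parent on attached and excised leaves of same-age tomatoes and on attached bean, using one spore batch per strain and identical droplets.

I'll keep the trays only for knockouts whose defects they show equally well, and no target gets dropped until I've tested attached leaves of several hosts.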